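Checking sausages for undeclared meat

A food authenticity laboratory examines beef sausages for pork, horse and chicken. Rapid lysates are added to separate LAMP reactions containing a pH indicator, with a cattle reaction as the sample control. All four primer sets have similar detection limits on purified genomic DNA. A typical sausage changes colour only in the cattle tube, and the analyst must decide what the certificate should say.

An unchanged tube supports a negative finding only after that primer set has been validated in sausage. The indicator responds to acid, and weak amplification can leave product without enough acid to change the colour. Lysate may expose this weakness in just one set, so neither the cattle control nor purified standards rule it out.

Mix each meat into sausage known to lack it, in replicate tenfold dilutions spanning the reporting level. Prepare lysates as usual. Record the colour, run the finished reactions on a gel in a separate area, and test the same lysates by qPCR. A ladder from an unchanged tube identifies a readout failure. A blank gel with positive qPCR points towards poorer amplification.

Flag any species with a worse limit by colour. The gap cannot be predicted from other foods. Longer incubation or less dye may help, but each change needs testing with weak positives and negative controls.

Confirm negatives for flagged or unvalidated species by qPCR before certifying. Species that match the reference in sausage need no routine confirmation.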